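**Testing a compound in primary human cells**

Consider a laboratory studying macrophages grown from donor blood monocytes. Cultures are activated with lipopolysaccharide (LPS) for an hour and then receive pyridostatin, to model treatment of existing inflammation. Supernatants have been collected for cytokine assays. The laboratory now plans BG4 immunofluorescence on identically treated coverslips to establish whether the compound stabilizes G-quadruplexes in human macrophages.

The critical detail is that every coverslip meets LPS before it meets the ligand. Earlier or simultaneous LPS can prevent pyridostatin from raising BG4 staining, and unchanged staining can accompany strong cytokine suppression. A negative result could thus be mistaken for a species difference.

The primary test belongs in unactivated cultures. Select a concentration that leaves cells viable in the presence of LPS, and use it for both assays. Split each donor's cells between pyridostatin alone and vehicle alone, matching the functional exposure time. Measure intensity per nucleus and express the treated mean relative to that donor's vehicle mean. A consistent increase across three independent preparations supports stabilization, though it does not demonstrate persistence during inflammation or a causal role in cytokine output.

Knowledge of this interaction rests on one mouse line, so a human pilot should also include LPS alone and the combination. Where elevated signal is required in activated cells, try four hours of ligand before LPS, with matched vehicle, fresh cytokine measurements and a DNA damage check.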